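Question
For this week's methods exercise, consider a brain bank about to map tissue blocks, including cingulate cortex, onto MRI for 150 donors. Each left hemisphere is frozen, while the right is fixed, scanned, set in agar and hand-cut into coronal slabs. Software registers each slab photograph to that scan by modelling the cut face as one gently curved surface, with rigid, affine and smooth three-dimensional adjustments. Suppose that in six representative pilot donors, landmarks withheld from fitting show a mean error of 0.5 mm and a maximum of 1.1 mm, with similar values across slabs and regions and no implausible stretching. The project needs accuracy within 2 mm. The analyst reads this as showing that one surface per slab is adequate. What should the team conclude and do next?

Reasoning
A worst error of 1.1 mm against a 2 mm requirement looks comfortable, so what could make that reassurance false?

I would start with the anatomy. A coronal slab can contain separate islands of tissue, such as the anterior temporal lobe, and if those shift or tilt independently, one smooth surface cannot describe them. Two hemispheres moving against each other would be especially troublesome near the cingulate. Here, though, only one hemisphere is cut, and agar supports its pieces. Any important remaining movement should produce bad slabs or bad regions, and the pilot shows neither.

Could separating the hemispheres or fixing the tissue have distorted the medial surface? It could, but the scan is taken after both steps, so the photographs and MRI share that distortion. The frozen left side does not enter this registration.

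Hand cutting might also leave steps or twists that a gentle curve cannot follow. A flexible fit could then appear successful by dragging the wrong anatomy into place. But these landmarks were withheld from fitting, so they test real correspondence, and there is no implausible stretching to suggest that the software is compensating for a wrong surface.

Perhaps a good mean hides a poor cingulate result? That does not fit either, because errors are similar across regions and even the maximum leaves 0.9 mm to spare.

Then there is the jump from six donors to 150. Six cannot exclude an occasional damaged specimen, but they are representative, and each tests the model over many cuts. A routine failure of the single-surface assumption should have appeared. Fitting several surfaces per slab would add labour and freedom to overfit, with no demonstrated error that needs correcting.

I agree with the analyst, with good confidence. One surface per slab is adequate for these fixed, agar-supported right hemispheres at the required accuracy, and the team should proceed to the 150 donors with the pipeline unchanged.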